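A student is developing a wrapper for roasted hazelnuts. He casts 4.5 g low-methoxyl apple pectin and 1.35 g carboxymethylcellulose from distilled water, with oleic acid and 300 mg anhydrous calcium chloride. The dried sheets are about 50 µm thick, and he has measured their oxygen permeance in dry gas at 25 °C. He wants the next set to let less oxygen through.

**Which ingredient should he reconsider, and why?**
He should reconsider the chloride. It lowers the pH to roughly pectin's pKa of 3.5, leaving half the carboxyl groups uncharged.

**What should he weigh instead?**
He needs 300 × 1.68 = 504 mg anhydrous calcium propionate. Calcium stays constant, the pH approaches 4.8, and oxygen permeance should fall, probably because more carboxylates crosslink.

**Is improvement guaranteed?**
No, the evidence is mixed. Check by making replicate sheets with each salt and comparing permeance times thickness at the humidity the wrapper will meet.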